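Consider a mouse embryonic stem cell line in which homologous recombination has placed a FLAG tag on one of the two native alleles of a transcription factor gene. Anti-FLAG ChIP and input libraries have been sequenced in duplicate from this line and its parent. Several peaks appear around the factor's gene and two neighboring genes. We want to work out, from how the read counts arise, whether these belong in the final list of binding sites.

Begin with a genomic window. Let b be its expected input count at normal copy number, c its copy number relative to the parent, and e its relative recovery during immunoprecipitation. After scaling for library depth:

Input = c × b

ChIP = c × b × e

It follows that:

ChIP − input = c × b × (e − 1)

ChIP/input = e

Even unbound windows can have e slightly above 1. Where c also exceeds 1, subtraction magnifies this small excess and may carry it over a genome-wide threshold. The ratio cancels c, at least in principle.

Now ask when tagging raises c. A factor supplied on an added BAC or fosmid brings extra copies of its gene and neighbors, whose reads all align to the native locus. One added copy on a diploid background gives c = 3/2 throughout that interval. The parent still has c = 1, and every tagged replicate shares the increase. This is the likely, though unproven, reason that suspect peaks can crowd such intervals despite controls. In that design, one excludes the whole interval and restores individual peaks only with independent support, such as a convincing motif.

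Here, however, the tag was placed on a native allele. Both lines have two copies of the gene and its neighbors, so c = 2/2 = 1. The difference reduces to b × (e − 1), exactly as elsewhere in the genome, and the ordinary analysis applies:

1. Call peaks for each ChIP against its matched input.
2. Discard regions also enriched in the parental ChIP, along with standard blacklist regions.
3. Retain peaks supported by both replicates.
4. Derive the motif from all retained peaks.
5. Assign genes and test functional enrichment.

The peaks around the factor's gene and its neighbors belong in the list if they pass these common criteria. They require no masking or additional proof.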